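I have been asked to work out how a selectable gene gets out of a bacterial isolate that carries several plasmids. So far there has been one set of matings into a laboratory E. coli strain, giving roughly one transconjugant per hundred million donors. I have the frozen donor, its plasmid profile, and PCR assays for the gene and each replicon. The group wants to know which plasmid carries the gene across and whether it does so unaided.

At that frequency I could be selecting rare fusions or transpositions, and the recipient may decide which ones I recover. Even two recA⁻ E. coli strains can disagree, so picking more colonies from the existing plates won't settle it. Evidence for this effect is thin and varies between labs, so I need to check it with our donor.

I'll split each of four independent donor cultures among counterselectable DH5α, HB101 and a non-K-12 strain. For each recipient I'll type 20–30 colonies, spread across matings, for the gene and every replicon. The tallies stay separate, and disagreement means adding a fourth recipient.

Next I'll compare plasmid structures with the donor's. Slight enlargement with gain of the gene suggests transposition, while two replicons on one molecule mean fusion.

Then I'll transform each product into one plasmid-free host and mate again, into a common recipient and the original one. A large jump suggests that rearrangement was the slow step. No transfer suggests a helper, which I'll test using the original plasmid alone, with intact helper and with transfer-defective helper, recording detection limits.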